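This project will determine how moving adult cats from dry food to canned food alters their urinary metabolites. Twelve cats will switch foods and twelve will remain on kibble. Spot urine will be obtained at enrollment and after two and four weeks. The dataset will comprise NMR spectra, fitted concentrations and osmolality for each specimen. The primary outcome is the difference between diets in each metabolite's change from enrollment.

**Rationale.** Canned food generally dilutes urine. Routine division by osmolality would make any fixed signal look increased on that diet, so metabolites must meet two conditions beforehand.

**Measurability.** We will review fits in the lowest-osmolality specimens and tabulate results under the quantification limit by diet and visit. Metabolites with extensive failures will be omitted from the affected contrasts. Isolated low results will be retained and marked. Nondetects will be modeled as censored and never replaced by a fixed number.

**Response to dilution.** We will regress log raw concentration on log osmolality, both pooled and within each diet and visit, because genuine dietary increases can mask dilution. A slope close to one will support normalization. Metabolites with little spread and slopes close to zero will be documented and reported unnormalized. As no established boundary exists, decisions will reflect confidence intervals and analytical precision.

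**Modeling.** Eligible metabolites will be analyzed as log(concentration/osmolality), accounting for repeated sampling. Findings that parallel inverse osmolality will trigger another spectral review. Spot specimens will not permit confirmation through excreted amounts.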